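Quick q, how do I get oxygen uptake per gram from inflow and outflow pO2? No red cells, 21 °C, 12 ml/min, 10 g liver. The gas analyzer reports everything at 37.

Multiply the pO2 difference by oxygen solubility and flow, then divide by liver weight. Use the readings as reported at 37 °C with the solubility at 37 °C, about 0.00133 µmol per ml per mmHg for a Krebs-type buffer. The analyzer warms a sealed sample, which raises its pO2 but leaves its oxygen content unchanged.

Your uptake in µmol/min/g is therefore (inflow pO2 − outflow pO2) × 0.00133 × 12 / 10, or simply the difference in mmHg × 0.0016. For example, 550 in and 250 out gives 0.48 µmol/min/g, or about 11 µl/min/g. If your readings are in kPa, multiply them by 7.5 first.

Don't pair those readings with the solubility at 21 °C, about 0.0017, or you'll overestimate uptake by nearly 30%. That value belongs with an inline electrode measuring at 21 °C. Leave the analyzer's patient temperature correction off too, as it is designed for blood.

Draw bubble-free samples close to the liver, ideally in glass syringes, and read them immediately, since oxygen passes through plastic and especially silicone tubing. If outflow pO2 falls below roughly 100 mmHg, uptake may be limited by delivery, so raise the flow a little and see whether it increases.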